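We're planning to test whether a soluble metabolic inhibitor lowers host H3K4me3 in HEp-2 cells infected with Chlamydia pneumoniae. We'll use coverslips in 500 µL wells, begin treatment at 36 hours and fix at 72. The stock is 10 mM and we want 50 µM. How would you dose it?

However you deliver it, your baseline will undergo that procedure too. A baseline with activity of its own can swallow the difference you're seeking. In some leukaemia lines, for instance, a supposedly inactive control compound inexplicably kills more cells than the drug it accompanies.

Your unsuspected active ingredient could be fresh medium, leaving less methylation to remove and making a useful inhibitor seem unimpressive. In HeLa cells with C. trachomatis, refeeding at 24 hours partly suppresses hypermethylation at 48. Whether your species behaves similarly needs testing.

I'd mix 2.5 µL of stock or solvent into about 100 µL drawn from each well, then return it. Include untouched and fresh-medium-only wells, infected and uninfected. Untouched wells will establish whether there is hypermethylation at all, and whether refeeding or solvent dosing diminishes it.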